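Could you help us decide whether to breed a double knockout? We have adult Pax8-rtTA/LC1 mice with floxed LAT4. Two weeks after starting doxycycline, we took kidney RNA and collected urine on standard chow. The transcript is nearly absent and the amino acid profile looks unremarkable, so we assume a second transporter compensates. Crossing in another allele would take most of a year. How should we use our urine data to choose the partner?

Hold the cross, because those samples cannot establish compensation. LAT4 survives for weeks in long-lived tubule cells, and at your sampling time you should expect well over half to remain in cortex.

Run an age-matched cohort with littermate controls. Supply doxycycline (2 mg/mL in 2% sucrose) on days 0–10, with a booster on days 28–30. Split each genotype between isocaloric 18% and 40% casein by day 28, as chow may barely test reabsorptive capacity. Acclimate to metabolic cages on days 32–34, offering food for 16 hours from lights-off. Take urine on days 35–36, followed by plasma and kidneys.

Blot cortical membranes apart from medullary ones, which lose LAT4 sooner. One minus the normalized knockout/control signal should approach 0.9 in cortex. The schedule has only modest evidence behind it, so keep a later slot.

Then examine the complete urinary panel. Losses under protein loading may make the cross unnecessary, although some may reflect exchangers that depend on LAT4. Choose a partner only once you know what verified, challenged knockouts still reabsorb.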